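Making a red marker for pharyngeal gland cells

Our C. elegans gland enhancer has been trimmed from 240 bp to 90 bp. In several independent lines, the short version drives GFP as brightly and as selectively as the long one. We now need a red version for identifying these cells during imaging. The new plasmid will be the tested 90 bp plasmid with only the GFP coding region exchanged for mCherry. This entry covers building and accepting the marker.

A trimmed enhancer can mislead when its activity is taken as permission to rewrite the flanks of the full element. A core that works alone may be silent between substituted flanks, and particular care is due if trimming weakened or broadened expression. Here, the core keeps exactly the neighbors and promoter spacing with which it already works. No flank is being replaced, so proceed with an ordinary reporter swap.

1. Start from the verified 90 bp GFP plasmid. Using the actual tested stock ensures that the existing expression data apply to your starting material.

2. Exchange the coding region for a worm-optimized mCherry. Retain the minimal promoter, translation start context, and 3′ untranslated region, so that the fluorescent protein is the only variable.

3. Sequence the finished plasmid. This catches amplification errors and assembly mistakes before you spend time on animals.

4. Introduce it by the method used for the green lines, with the same transformation marker and DNA amounts. Matching conditions makes the two colors easier to compare.

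5. Recover several independent lines. Copy number and transgene silencing vary, so a single line may be unrepresentative.

6. Examine animals at the stage needed for imaging, recording gland cells and other cells separately. Cross to an existing green line to confirm that both colors mark the same cells.

7. Choose a healthy line with clear, consistent signal and little protein aggregation. Check for bleed-through using your experimental imaging settings, since the marker must not obscure the other channel.

8. Freeze the line and file its plasmid map. Describe the 90 bp fragment as sufficient for gland expression in this vector, which is what has been tested and all that a cell marker requires.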